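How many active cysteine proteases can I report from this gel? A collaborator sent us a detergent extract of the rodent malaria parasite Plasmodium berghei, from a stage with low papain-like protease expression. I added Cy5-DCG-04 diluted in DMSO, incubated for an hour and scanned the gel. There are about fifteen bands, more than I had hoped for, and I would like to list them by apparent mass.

Reporting fifteen would probably overcount your proteases and could miss faint real ones. The standard probe is an ethyl ester, and in extracts with little target, most of its bands can be nonspecific.

Repeat the labelling with the free acid. Treat the probe with 10 mM NaOH in 10% DMSO for one hour, then use it straight away at 1 µM in extract buffered at pH 5.5 with DTT. Report only bands that ALLN pretreatment blocks. Competition alone flags background but leaves it there. The improvement has not been quantified, so run the ester alongside.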